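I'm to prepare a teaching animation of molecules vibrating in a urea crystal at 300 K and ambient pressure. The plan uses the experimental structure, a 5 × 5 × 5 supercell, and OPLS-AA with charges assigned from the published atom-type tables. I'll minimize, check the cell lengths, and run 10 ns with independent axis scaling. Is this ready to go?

The only checkpoint comes before heating, and a good starting shape can conceal an inability to keep it. For that to hurt me, the model must pass minimization and then fail in motion. Urea does this under LigParGen's "OPLS-AA", effectively a separate force field. It becomes a dense amorphous solid, probably owing to stronger charges, while its minimized cell and cohesive energy seem reasonable.

My charges come from the tables, though, and that model is known to retain urea's experimental packing at this temperature and pressure over this duration. It packs somewhat too densely, which won't spoil an illustration of vibration. I'll run the plan as written and render the frames.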